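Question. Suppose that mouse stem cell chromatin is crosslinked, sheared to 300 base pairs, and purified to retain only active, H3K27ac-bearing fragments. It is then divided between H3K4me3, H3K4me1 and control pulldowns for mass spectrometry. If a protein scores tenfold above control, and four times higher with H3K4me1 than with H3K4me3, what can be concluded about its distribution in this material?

Model answer. Location is being inferred from markers, which misleads when an unintended population carries them too. In whole chromatin, the broad surroundings of repressed promoters are such a population. They hold a little of both methyl marks, giving resident Polycomb proteins almost equal scores and PRC2 false enhancer calls.

That error requires repressed fragments to enter the pulldowns, and this preparation has already removed them. Among active elements, H3K4me3 predominates at promoters and H3K4me1 at enhancers. The protein also clears the usual fivefold background threshold, so the standard reading applies: within this active chromatin, it prefers enhancers, though it may occupy promoters as well.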